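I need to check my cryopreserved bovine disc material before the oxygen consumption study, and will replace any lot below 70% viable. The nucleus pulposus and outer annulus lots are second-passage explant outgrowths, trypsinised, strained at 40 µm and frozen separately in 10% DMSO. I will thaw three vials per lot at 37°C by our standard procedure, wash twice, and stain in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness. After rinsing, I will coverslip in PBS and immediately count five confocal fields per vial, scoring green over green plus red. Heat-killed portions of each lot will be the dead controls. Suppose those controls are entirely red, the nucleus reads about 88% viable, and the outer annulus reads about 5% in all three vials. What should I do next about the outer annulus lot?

A reading of 5% is so far below the cutoff that only a gross error could rescue this lot. If it were really 70% viable, every 30 red cells would come with 70 live ones, and I would have to be seeing fewer than two of those. Alternatively, the assay would have to kill more than nine in ten live cells. Unlucky fields cannot do that across three vials, and a single botched thaw would not repeat itself so closely.

Could the calcein have failed to reach living cells? In intact outer annulus I would take that seriously, because dense collagen can hinder staining and imaging. But these cells grew out of their matrix, were passaged, and were trypsinised and strained. They are suspended directly in 6.3 µM dye for an hour, when a few micromolar for half an hour usually suffices, and there are no serum esterases to consume it first. Annulus cells might load somewhat less brightly than nucleus cells, but hardly so poorly that 98% of them disappear.

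False red staining also looks unlikely. Intact membranes exclude ethidium homodimer at 0.8 µM, and little matrix remains to trap dye or hold old dead nuclei. The heat-killed controls show that dead cells in both lots read correctly, although they cannot show that live ones turn green. That evidence comes from the nucleus lot, which reached 88% through the same thaw, washes, stain and mounting. Two washes should leave negligible DMSO, and counting immediately gives little time for damage under the coverslip. An hour without serum is also well within what healthy annulus cells tolerate.

I am therefore confident that the outer annulus cells are mostly dead on recovery. I cannot tell whether the damage came at harvest, during freezing or in storage, but none of those answers would make them fit for measuring oxygen consumption. Another viability assay would spend time and vials with very little chance of changing the decision. I will replace the outer annulus lot.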